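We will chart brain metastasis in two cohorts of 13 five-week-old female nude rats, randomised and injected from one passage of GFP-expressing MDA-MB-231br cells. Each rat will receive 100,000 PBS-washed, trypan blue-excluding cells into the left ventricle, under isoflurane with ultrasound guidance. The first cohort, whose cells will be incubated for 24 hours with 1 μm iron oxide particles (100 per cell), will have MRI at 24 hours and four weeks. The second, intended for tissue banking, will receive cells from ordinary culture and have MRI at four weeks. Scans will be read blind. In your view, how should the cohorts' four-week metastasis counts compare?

The main difference between your cohorts is the iron, so I would ask what else the particles do. They could stress cells or alter lodging, and trypan blue would miss subtle damage. However, 100 one-micrometre particles occupy only about 50 cubic micrometres, roughly a few percent of cell volume. The iron is polymer-bound, generally well tolerated and diluted with each division. Shifting counts beyond the wide scatter of intracardiac injection would take a substantial loss of fitness, which is unlikely at this loading.

The particles also darken the images. Non-dividing cells can retain them, leaving signal voids at four weeks, but growing metastases dilute the label and appear as masses. Counting tumours by the same criteria in both cohorts, without counting voids, avoids that confusion. The first cohort also gets an extra anaesthetic, but one brief isoflurane exposure after the cells have lodged is unlikely to change their outgrowth much.

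I would expect similar four-week metastasis counts in the two cohorts, with considerable variation between rats and no substantial effect of labelling. It is reasonable to treat the banked tissue as representative of the same model.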